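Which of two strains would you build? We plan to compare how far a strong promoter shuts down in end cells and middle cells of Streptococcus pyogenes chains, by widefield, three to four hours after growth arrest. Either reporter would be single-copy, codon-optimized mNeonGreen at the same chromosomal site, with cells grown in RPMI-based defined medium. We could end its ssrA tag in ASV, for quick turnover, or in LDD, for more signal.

Glow from the broth would ordinarily be the first concern, but your defined medium keeps that low.

The choice turns on your needing one molecule both to accumulate and to go away. The faster it is removed, the less there is to see at the outset, and labels such as "intermediate" or "stable" describe behaviour in the organism where they were coined. Even a measured half-life can be a poor guide to brightness.

For you, the extra speed is worthless if neighbouring cells both lie at background. End and middle cells would appear equal, and a real effect of position would be missed.

Build the LDD strain. In S. pyogenes, ASV leaves this reporter almost invisible by widefield, much fainter than its decay accounts for, and the cause is unknown. LDD is only a little dimmer than untagged protein, yet it does turn over, losing about half its signal three hours after translation is blocked. That fits your window, although it couldn't resolve differences of minutes.

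Use the species' own full tag, altering only the last three residues. Make untagged and promoterless controls at the same site, and begin at 100× with about 300 ms exposures. The decay figure comes from antibiotic-treated bulk cultures, so block translation at arrest with 100 µg/mL spectinomycin, if your strain is susceptible. Compare treated and untreated cells at each position before calling brighter ones still active.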